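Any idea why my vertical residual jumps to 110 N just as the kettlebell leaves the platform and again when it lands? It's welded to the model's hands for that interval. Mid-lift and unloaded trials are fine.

The weld is the likeliest cause. It gives the model the kettlebell's entire mass instantly, while the real platform shares the load for a short time at pickup and landing. That missing support force ends up in your residual, and 110 N corresponds to about 11 kg of misassigned weight. It can also inflate and shift spinal load peaks, though this varies between setups, so check them against measured forces.

Overlay the residual, vertical ground reaction and kettlebell height. A brief pulse at each transfer that shrinks or changes sign when you move the attachment time by a few frames points to load sharing or timing. Oscillation on both sides suggests filtering, so use the same cutoff for markers and forces, around 6 to 10 Hz. A shift affecting other rapid movements suggests a synchronisation error.

The cleanest fix is to put the platform on its own force plate and apply that reaction to the kettlebell during contact. Otherwise, replace the weld with external hand forces, calculated from kettlebell mass and acceleration plus gravity, and ramp them over the transfer, since unramped forces repeat the weld's error. Start with 100 to 200 ms and check against the foot plates. Aim for a maximum residual below 5% of peak net external force, as RMS can hide these spikes. Remove the welded mass so you don't count it twice, and make sure the platform isn't resting on a foot plate.

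Avoid adjusting body masses to absorb this, since your other results are fine. If it persists, flag those frames and report peaks with and without them, noting that neither is a verified task maximum.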